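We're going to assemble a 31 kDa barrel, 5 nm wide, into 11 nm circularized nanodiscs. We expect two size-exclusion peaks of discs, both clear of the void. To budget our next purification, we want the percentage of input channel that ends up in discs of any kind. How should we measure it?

Related particles sorted only by size are easily misnamed, because swapping components can hide a change in composition. Inactive antibody heavy-chain dimers pass for proper Fab fragments this way. In your system, a second barrel probably replaces lipid within the closed belt, so pairs can run behind singles, even matching singles in a smaller scaffold.

That causes an error only if the answer relies on which peak has which occupancy. You want a sum, and exchanging the labels leaves it unchanged.

Pool both disc peaks, leaving out the void. Run an aliquot on a gel beside a dilution series of the input, quantify the channel band, correct for volumes, and divide the amount recovered by the amount supplied.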